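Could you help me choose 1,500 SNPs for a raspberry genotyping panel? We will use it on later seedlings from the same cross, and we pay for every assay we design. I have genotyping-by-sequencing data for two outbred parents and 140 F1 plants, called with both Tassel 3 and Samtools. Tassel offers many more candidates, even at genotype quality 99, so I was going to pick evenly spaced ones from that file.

The usual route is to trust high-quality calls after checking agreement at shared segregating markers, but that leaves the extra candidates untested. Many could be invariant positions with a few false heterozygotes, which can survive GQ 99. Assays for them would never segregate.

Before ordering, audit both complete files.

1. Drop unrelated or poorly sequenced plants, repeats and fixed alternative sites. At each of several GQ cutoffs, retain sites about 80% complete or better.
2. For n called plants, calculate Ho = heterozygotes/n and MAF = minor allele copies/(2n).
3. Treat Ho <0.2 as monomorphic, with each minor-allele carrier an error. This class is the main threat to your budget.
4. For Ho 0.2–0.8, tally minor homozygotes and inconsistent parents if MAF ≤0.37, and homozygous parents otherwise. For Ho >0.8, tally homozygous seedlings and heterozygous parents.
5. Choose the caller and cutoff by comparing these separate tallies at similar numbers of calls with Ho 0.2–0.8.

Then shortlist sites with Ho around 0.4–0.6 and consistent parents, which removes most false SNPs from either caller. Confirm that their linkage groups match the chromosomes, and space your 1,500 assays among them.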